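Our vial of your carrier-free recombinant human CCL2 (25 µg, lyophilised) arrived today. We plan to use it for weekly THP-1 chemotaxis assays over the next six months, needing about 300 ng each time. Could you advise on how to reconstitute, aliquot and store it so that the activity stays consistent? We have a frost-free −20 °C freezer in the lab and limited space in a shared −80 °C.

Store single-use aliquots at −80 °C, where one small box will cover the whole study. Avoid the frost-free freezer, because its warming cycles can reduce activity. Check your lot's datasheet first, and follow its solvent and concentration if they differ from these.

1. Let the unopened vial reach room temperature, then spin it briefly, as the powder may be invisible.
2. Add 250 µl of sterile water to give 100 µg/ml. Leave it for 15 minutes with occasional gentle swirling, without vortexing.
3. Dilute with 2.25 ml of sterile PBS containing 0.1% low-endotoxin BSA to give 10 µg/ml. The BSA limits losses to plastic.
4. Dispense 35 µl (350 ng) into low-binding tubes. This gives about 70 aliquots, comfortably covering 26 assays plus repeats.
5. Snap-freeze and store towards the back of the freezer.
6. Each week, thaw one on ice and dilute it in RPMI with 0.1 to 0.5% BSA. Discard any leftovers.

Run an initial dose response from 1 to 100 ng/ml, since chemotaxis falls off at excessive concentrations, then include a reference dose and a buffer control weekly. This also tracks activity if six months exceeds the stated reconstituted shelf life. If migration declines, check the cells first, as THP-1 responsiveness varies with passage and density. Keep them below a million per ml.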